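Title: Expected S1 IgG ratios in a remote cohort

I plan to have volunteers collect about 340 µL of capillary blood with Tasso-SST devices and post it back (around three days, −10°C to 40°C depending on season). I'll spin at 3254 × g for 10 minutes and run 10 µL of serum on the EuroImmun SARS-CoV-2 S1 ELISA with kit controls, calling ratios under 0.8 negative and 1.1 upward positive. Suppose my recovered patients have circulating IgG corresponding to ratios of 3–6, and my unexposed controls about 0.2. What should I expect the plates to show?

Let's check volume first. From 340 µL of blood we should recover roughly 100–150 µL of serum, so even a half-filled tube comfortably supplies 10 µL.

Next we set three days in the post against the stability of IgG. It unfolds rapidly at around 60°C and above, while appreciable loss at 40°C generally takes weeks, and a freeze or two does little. To pull a ratio of 3 below 1.1, we would need to lose roughly two thirds of the binding activity. A realistic loss is nearer ten percent or less.

Red cells are more fragile, so frozen or hot shipments may haemolyse. Complete lysis could dilute the serum by roughly 40%, still leaving our weakest patient near 2. The serum is also diluted about a hundredfold and washed away before detection, so haemoglobin is very unlikely to quadruple a control's signal from 0.2 to 0.8.

We should expect recovered patients to read positive at about 3–6 and controls negative at about 0.2, in any season. Some sera may be red, and grossly lysed ones may read somewhat low, but the calls should hold.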